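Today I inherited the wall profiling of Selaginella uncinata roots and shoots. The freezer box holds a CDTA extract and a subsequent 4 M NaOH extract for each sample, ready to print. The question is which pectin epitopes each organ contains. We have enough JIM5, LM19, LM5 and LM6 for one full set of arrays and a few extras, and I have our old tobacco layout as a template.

The tobacco layout will not transfer, because spikemoss pectin epitopes mostly resist CDTA and come out in alkali. Probing CDTA alone could make both organs look empty. All four antibodies therefore go on NaOH first. I was tempted to save the JIM5, given that the esters will be gone, but it can still pick up homogalacturonan after 4 M NaOH, and LM19 will show whether it misses any. Evidence across spikemoss species is thin, so my extras go on CDTA from both organs to confirm the split.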